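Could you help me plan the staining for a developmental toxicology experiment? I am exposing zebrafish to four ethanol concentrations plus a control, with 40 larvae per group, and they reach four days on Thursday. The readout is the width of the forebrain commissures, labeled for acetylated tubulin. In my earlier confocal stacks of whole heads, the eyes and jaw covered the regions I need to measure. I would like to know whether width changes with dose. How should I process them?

Most people would reach for paraformaldehyde and then dissect each head. At about five minutes apiece, your 200 larvae would cost two working days. I would use trichloroacetic acid (TCA) followed by collagenase, which makes the bodies disintegrate while the brains stay whole. Settle this before Thursday, because you cannot count on cross-linked, paraformaldehyde-fixed tissue digesting the same way.

1. Prepare PBST, which is PBS containing 1% Triton X-100. Keep each dose group in its own tube.
2. Anesthetize the larvae and fix in 2% TCA in PBST, either for several hours at room temperature or overnight at 4°C.
3. Rinse several times in PBST, then rock in collagenase at 1 mg/mL in PBS for 10–20 minutes.
4. Watch the tubes. At the first sign of breakup, and no later than 20 minutes, stop with several PBST washes.
5. Swirl each group gently in a Petri dish of PBST and pick out the brains. Many will trail a spinal cord.
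6. Block for an hour in PBST with 5% normal goat serum and 2% BSA. Skip methanol and proteinase K.
7. Apply anti-acetylated tubulin at 1:1,000, wash, and apply secondary at 1:500, giving each antibody a night at 4°C.
8. Mount in PBS in a well cut from layered electrical tape, deep enough that moving the coverslip rolls the brain into view.

The best enzyme type and temperature are unsettled, so first digest spare larvae at room temperature for 10, 15 and 20 minutes. Choose a time that frees whole brains with continuous commissures in controls, and shorten it if brains fragment. Recovery has not been quantified, so record intact brains per starting larva at every dose, since unequal losses could bias your comparison. Take widths from fluorescence, as TCA blurs bright-field detail, and validate any additional antibody on paraformaldehyde controls.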